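When you weigh single cells to follow growth through mitosis, swelling can look like a burst of biosynthesis. In ATCC L1210 mouse lymphoblasts, buoyant mass accumulation peaks around prophase at about 15% above its late G2 peak, and mitotic swelling contributes to this rise. Reading the slope as protein synthesis credits translation with mass gain that can be removed without changing translation.

Agreement with a translation assay does not protect you. In these cells, protein synthesis really is higher in prophase than in G2. Yet the swelling inhibitor EIPA removes the extra mass accumulation and leaves protein synthesis unchanged. The extra mass may be ions taken up during swelling. Because translation stays high while the rise disappears, the inhibited rate could understate biosynthesis, so do not treat it as a corrected measure.

The raw trace is still right when you want total buoyant mass gained, whatever its composition. In L1210 cells, you also need no swelling control to measure early mitotic translation directly or to see accumulation nearly stop in late metaphase and anaphase, which it does even in EIPA.

Expect the rise in ATCC L1210 cells across nutrient conditions. It occurs in some other suspension cell types, where swelling's role is not established, but is absent from others and from ECACC L1210 cells. For any other line or stock, first compare peak early mitotic and peak late G2 rates in your untreated traces. Averaging through the metaphase slowdown can hide a rise. Without a rise, there is no excess to explain.

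Where another line shows a rise, weigh cells about every minute with and without 10 µM EIPA, added 1–4 hours before mitosis and maintained throughout. Confirm by volume or density that swelling is suppressed, check that G2 growth is preserved, and time mitotic entry with a marker independent of swelling. Measure prophase translation in both conditions. One way is to use 10-minute O-propargyl-puromycin pulses, normalised to G2 cells. Avoid enriching cells by mitotic arrest, which suppresses both mass accumulation and translation in L1210 cells.

If the rise survives blocked swelling, biosynthesis becomes more plausible. If the rise and translation both fall, the cause remains unresolved. If the rise vanishes with translation unchanged, report it as EIPA-sensitive and probably swelling-related, and report translation separately. Before calling an early mitotic rise biosynthesis, remeasure it with swelling inhibited and confirm that the inhibitor leaves translation unchanged.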